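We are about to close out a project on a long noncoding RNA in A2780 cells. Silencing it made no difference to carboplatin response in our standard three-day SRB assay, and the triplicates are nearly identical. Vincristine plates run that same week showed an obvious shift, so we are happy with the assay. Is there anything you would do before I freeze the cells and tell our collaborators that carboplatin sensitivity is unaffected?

Yes, give carboplatin five days. Set up 120-hour and 72-hour treatments together on three separate occasions, seeding lightly enough for continued growth and including lower doses. Compare the silenced-to-control IC50 ratio between durations. A large resistance can be invisible on day three, likely because SRB also stains cells that are slowly dying. Identical triplicates would all carry that error, and vincristine cannot vouch for another drug's timing. How often this happens is poorly established, so check your own cells. Tell your collaborators that you detected nothing at 72 hours and have yet to test longer.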